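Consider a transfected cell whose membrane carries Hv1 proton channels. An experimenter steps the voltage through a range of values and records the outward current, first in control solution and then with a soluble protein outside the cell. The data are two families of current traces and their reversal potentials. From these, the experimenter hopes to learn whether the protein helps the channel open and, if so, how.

Begin by leaving EGTA and EDTA out of the bath. The reason follows from what the currents measure.

Dividing current by driving force gives G = I/(V − Vrev). Fitting G = Gmax/[1 + exp(−zF(V − V½)/RT)] gives the midpoint V½, which falls when the activated voltage sensor is favored.

Suppose two treatments favor that state through a shared, saturable process. The second can then produce only the shift that the first leaves available. In HEK293T cells, chelator alone contributes some −40 mV, so a real activator may add zero. A protein that merely removes inhibitory zinc would also add zero. The chelator test therefore cannot distinguish them.

It follows that measuring the overlap requires four pH-matched conditions: neither agent, protein, 1 mM chelator and both. Identifying the cause requires other evidence. Zinc removal predicts a weaker response in the low-affinity H140A mutant, whereas binding predicts sensitivity to contact-site mutations and association by FRET.

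The chelator's mechanism is unsettled and masking varies, so repeat the four conditions for every protein and cell type.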